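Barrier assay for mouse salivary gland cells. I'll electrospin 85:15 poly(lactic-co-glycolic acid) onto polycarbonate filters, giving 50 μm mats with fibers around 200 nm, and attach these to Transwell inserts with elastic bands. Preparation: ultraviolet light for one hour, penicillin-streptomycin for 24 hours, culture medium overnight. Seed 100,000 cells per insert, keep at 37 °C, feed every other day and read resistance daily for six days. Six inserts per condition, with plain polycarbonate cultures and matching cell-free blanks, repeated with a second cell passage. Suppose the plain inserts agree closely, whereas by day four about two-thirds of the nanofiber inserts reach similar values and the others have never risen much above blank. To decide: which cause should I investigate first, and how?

Investigate the elastic-band attachment first, looking for a leak around the edge. Add a visible dye to the upper chamber of failed and successful inserts and watch whether it emerges at the rim. Then stain nuclei and ZO-1 across each whole mat. A continuous monolayer on a low-resistance insert points to a bypass, whereas bare patches point to seeding or attachment. Repeat with the rim clamped or sealed with silicone, including matching blanks.

The all-or-none pattern suggests an assembly fault. Even a small gap short-circuits a good epithelium, and the blanks would barely reveal it because their resistance is already low. The plain inserts show that the cells are competent, and the successful mats show that they can form a barrier on these fibers.

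Could hydrolysis have opened holes? An 85:15 polymer takes weeks to months to lose appreciable mass, and these mats have been wet for only about six days by day four. It would also affect all mats similarly, so it does not explain a subset that never rises.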